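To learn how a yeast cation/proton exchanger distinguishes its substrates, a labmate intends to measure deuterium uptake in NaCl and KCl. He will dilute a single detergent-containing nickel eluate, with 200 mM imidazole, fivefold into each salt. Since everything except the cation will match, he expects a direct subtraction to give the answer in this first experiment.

Both samples would equilibrate in 40 mM imidazole, and two states of a protein need not respond to it alike. In detergent, human serotonin transporter samples carrying imidazole show extra exchange in potassium and almost none extra in sodium. Something similar is possible for this exchanger, and neither more replicates nor a sodium-only control would expose it.

With no data set to repeat, the precaution is cheap. He should dialyze the protein separately into the NaCl and KCl buffers, then label it, and credit the cation only with differences still present.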